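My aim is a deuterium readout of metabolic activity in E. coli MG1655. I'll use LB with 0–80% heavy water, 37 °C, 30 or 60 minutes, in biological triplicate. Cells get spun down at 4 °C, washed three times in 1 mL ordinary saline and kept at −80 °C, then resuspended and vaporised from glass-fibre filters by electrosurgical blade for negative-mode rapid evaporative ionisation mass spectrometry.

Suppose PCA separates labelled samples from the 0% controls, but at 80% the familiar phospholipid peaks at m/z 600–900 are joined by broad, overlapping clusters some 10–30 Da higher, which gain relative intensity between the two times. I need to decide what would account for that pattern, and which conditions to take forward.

Let's start with what this kind of fingerprinting was built on: tissue and microbes at natural isotope abundance. It relies on each lipid giving a narrow isotope pattern at a predictable mass. Our cells supply the usual phosphatidylethanolamines and phosphatidylglycerols, but heavy labelling removes those narrow patterns. We also need the label to survive washing and to reflect synthesis.

Could simple chemical exchange produce the shift? These lipids have only a few exchangeable hydrogens on oxygen or nitrogen, and three washes in ordinary saline will return those to protium. Even complete retention would add roughly 2–3 Da, far short of 10–30. Exchange would also be finished well before 30 minutes, whereas our clusters keep growing.

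Now we count the roughly 60 carbon-bound hydrogens in two acyl chains. During synthesis, a substantial share comes from water, directly or through NADPH. If roughly half do, 80% heavy water gives about 24 deuteriums, or somewhat fewer with isotope discrimination. Random incorporation broadens each cluster, while lipid made before labelling stays at its familiar mass.

The practical concern is that 80% is more label than we need. Lipid species spaced 2, 14 or 28 Da apart become hard to assign when their envelopes overlap, and that much heavy water slows growth. Scaling down, we would expect shifts of roughly 1–4 Da at 10% and 3–8 Da at 20%, still readily visible against natural isotope patterns.

We should therefore read the clusters as newly synthesised, deuterated phospholipids accumulating alongside the old pool. Let's take 10–20% for 60 minutes forward, choosing the lowest level that clearly separates from 0% through isotope peaks in the loadings. We can use 30 minutes if it already separates cleanly, and keep 80% as a strong positive control.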